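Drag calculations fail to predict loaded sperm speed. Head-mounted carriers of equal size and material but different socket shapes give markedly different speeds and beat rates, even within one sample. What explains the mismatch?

Most likely the socket changes the beat itself. A drag calculation usually assumes fixed thrust, but the flagellum responds to how its base is held, and your differing beat rates point to exactly that. A tight socket restricts head yaw and rolling, while a deep one can constrain the midpiece, altering amplitude, frequency and thrust. This can matter as much as drag, and a snugly held head can give a faster beat than a loose one.

Seating comes next: a tilted head pushes off axis, wasting thrust on circling. Sockets may also select different cells from one sample, or hold them at different distances from the wall. Equal size doesn't guarantee equal drag either, though that difference should be modest if the outer shapes match.

To separate these, film the same cells before and after coupling at 200 fps or more, aiming for 15 to 20 per design at fixed temperature and chamber depth. Measure frequency, distance per beat, amplitude, rolling, insertion depth and angle. Differences present before coupling indicate selection, a changed waveform indicates constraint, and a similar beat with a curved path suggests misalignment. If you steer magnetically, film with the field on and off. A static field can raise speed at the same beat rate, probably because limiting yaw alters the waveform.

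Then put the measured loaded waveforms into a resistive force calculation. If that recovers the speed ranking, fixed thrust was the faulty assumption. If not, use regularized Stokeslets with the real carrier shape and wall. For faster carriers, I'd start with a shallow, tapered socket that centres the head, is flattened to hold it snugly and leaves the midpiece free.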